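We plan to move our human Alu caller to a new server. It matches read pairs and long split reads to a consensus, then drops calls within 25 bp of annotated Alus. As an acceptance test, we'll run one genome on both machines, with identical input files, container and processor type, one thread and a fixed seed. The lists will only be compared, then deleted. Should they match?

Best answer: Random tie-breaking is the usual worry, but your single thread and fixed seed deal with that.

What catches my eye is a narrow exclusion, defined by one label, after a search that accepts anything similar. That admits false calls from 7SL RNA copies, Alu's separately annotated relatives, and from ordinary pairs reaching into reference Alus. For discovery, you would exclude 200 bp around 7SL annotations and one fragment length around Alus, sparing long split reads the latter.

Those errors mislead only when someone treats the calls as real insertions, though. You are asking whether two identical computations agree, and any false call will appear in both. Expect matching lists. Leave the filter alone, sort both outputs, ignore timestamps in the headers, and compare them line by line.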